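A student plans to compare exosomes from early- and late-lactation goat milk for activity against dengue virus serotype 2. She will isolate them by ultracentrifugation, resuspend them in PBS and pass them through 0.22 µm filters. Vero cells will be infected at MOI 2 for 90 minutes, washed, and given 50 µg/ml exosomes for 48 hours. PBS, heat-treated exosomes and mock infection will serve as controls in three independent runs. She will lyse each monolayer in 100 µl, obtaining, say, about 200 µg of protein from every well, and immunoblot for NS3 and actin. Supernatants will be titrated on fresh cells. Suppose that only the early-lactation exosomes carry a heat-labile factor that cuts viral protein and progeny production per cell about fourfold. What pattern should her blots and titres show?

A factor acting after infection should reduce both NS3 accumulation and virus release, and heating should abolish its effect. Cell death could also lower these readouts, but a fourfold fall would require losing roughly three quarters of the monolayer. Every well yields about 200 µg of protein, including the mock, so cell loss cannot account for it.

Actin should therefore be even across all lanes, with no NS3 or infectious virus in the mock. PBS, late-lactation exosomes and both heated preparations should give similarly strong NS3 bands and high titres. Only unheated early-lactation exosomes should reduce NS3 relative to actin to about a quarter, with titres about fourfold (0.6 log10) lower.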